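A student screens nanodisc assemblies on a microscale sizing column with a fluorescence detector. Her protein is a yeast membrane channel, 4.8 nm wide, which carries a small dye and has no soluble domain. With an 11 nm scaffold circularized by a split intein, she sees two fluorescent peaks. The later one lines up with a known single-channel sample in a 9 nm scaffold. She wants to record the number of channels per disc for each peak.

Question 1. Does the matching position establish one channel per disc?

It does not. Two channels in a larger belt can co-elute with one in a smaller belt.

Question 2. What should she provisionally record?

She should enter one channel for the earlier peak and two for the later. A pair spans 9.6 nm, exceeding the roughly 9 nm bilayer. The closed belt cannot grow, so the second channel displaces lipid, favoring a compact oval.

Question 3. How can she be sure?

Such reversals are thinly documented, so she should collect the peaks separately and count channels by cryo-EM.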